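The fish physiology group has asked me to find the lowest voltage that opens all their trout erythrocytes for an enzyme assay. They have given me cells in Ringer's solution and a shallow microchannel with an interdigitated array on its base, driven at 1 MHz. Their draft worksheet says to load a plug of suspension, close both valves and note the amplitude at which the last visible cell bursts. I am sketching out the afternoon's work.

A quick closed-valve reading would probably overstate the voltage or show no threshold. Negative dielectrophoresis steers resting cells onto the weak-field electrode centres, and I need flow to carry them over the edges.

I will therefore pump at several speeds, starting around 1 mm/s. At each, I will step down from high voltage in short, cool runs, allowing several transits before comparing outlet with inlet. My threshold is the lowest setting at which cells enter without exiting or accumulating. Trout cells may behave differently from mammalian ones, so I will verify with effluent counts.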